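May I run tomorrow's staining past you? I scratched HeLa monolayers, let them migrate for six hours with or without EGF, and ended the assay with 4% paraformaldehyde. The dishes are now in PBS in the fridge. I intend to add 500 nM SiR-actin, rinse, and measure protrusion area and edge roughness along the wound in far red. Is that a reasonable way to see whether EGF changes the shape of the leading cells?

Yes, use your SiR-actin. I would advise differently if the cells were alive during staining, because it can then make HeLa cells bleb and form actin aggregates, particularly alongside verapamil. That is when SiR-XActin is the better choice. Your paraformaldehyde step has already set the shapes, so the dye cannot provoke new blebs. SiR-actin will also stay bound through your rinse, whereas SiR-XActin would wash out. Stain both groups together, keep the imaging and segmentation settings the same, and compare averages per dish across independent experiments.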